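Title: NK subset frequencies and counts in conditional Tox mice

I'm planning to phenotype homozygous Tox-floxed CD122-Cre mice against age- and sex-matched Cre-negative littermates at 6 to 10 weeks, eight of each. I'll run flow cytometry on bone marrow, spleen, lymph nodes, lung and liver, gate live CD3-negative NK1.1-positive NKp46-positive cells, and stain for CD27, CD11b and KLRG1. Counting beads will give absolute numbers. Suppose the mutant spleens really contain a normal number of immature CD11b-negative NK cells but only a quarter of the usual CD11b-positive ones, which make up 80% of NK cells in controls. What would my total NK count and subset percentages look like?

CD122-Cre is active outside the NK lineage, including in NKT cells and some other T cells, so your mutants will lose Tox there too. Could that affect these numbers? Those cells are excluded by your CD3-negative gate, and an indirect effect on NK maturation would give the same counts as a direct one of the same size. It would bear on a later claim that Tox acts within NK cells, but it does not change the phenotype you are asking about.

Your total splenic NK count would be 40% of control, and the CD11b-negative to CD11b-positive split would move from 20:80 to 50:50.

For every 100 NK cells in a control spleen, 20 are CD11b-negative and 80 are CD11b-positive. The mutant keeps all 20 immature cells and a quarter of the 80 mature ones, giving 20 plus 20, or 40 cells. If a control spleen held an illustrative 2 million NK cells, the mutant would hold 0.8 million, with 0.4 million in each subset.

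On the plots, the immature fraction would rise 2.5-fold, from 20% to 50%, although its number has not changed at all. The mature fraction would fall only from 80% to 50%, although three quarters of those cells are gone. Both effects come from the smaller denominator. If overall spleen cellularity stays similar, NK cells would also fall as a share of splenocytes, for example from 3% to about 1.2%. KLRG1-positive cells should decline too, since they lie mostly within the CD11b-positive population.

Your counting beads will resolve this directly. Report cells per spleen alongside the percentages, and describe the result as a selective 75% deficit of mature CD11b-positive NK cells, with normal immature numbers and a 60% reduction in total NK cells.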